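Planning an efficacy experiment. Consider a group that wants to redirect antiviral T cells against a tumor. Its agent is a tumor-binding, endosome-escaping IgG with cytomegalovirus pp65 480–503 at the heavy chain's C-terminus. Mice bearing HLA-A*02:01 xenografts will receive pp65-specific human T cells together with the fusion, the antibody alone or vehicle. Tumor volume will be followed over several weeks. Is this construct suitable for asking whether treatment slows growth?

The suitability of an epitope fusion depends on where it is used and what is concluded from it. In culture, pp65 480–503 on an antibody loads surface MHC-I without entering cells. Presentation in a dish therefore cannot by itself demonstrate cytosolic delivery. Experiments with that purpose need 480–516, whose native C-terminal tail closes the external route.

Here, however, an escape-competent antibody is being tested for tumor inhibition in mouse xenografts. Outside loading is undetectable in that setting, and the tailed and tailless designs slow growth similarly. Rebuilding the protein would cost time without improving the answer to the group's question.

The effort belongs in ordinary experimental design. Randomize the animals once their tumors are established, give every arm the same T cell preparation, and match the molar doses of fusion and unfused antibody. Measure tumors blind to treatment, with humane endpoints fixed in advance. The antibody-only arm shows how much benefit the epitope adds to that of the carrier. The group should proceed with 480–503 and compare the growth curves in the usual way.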